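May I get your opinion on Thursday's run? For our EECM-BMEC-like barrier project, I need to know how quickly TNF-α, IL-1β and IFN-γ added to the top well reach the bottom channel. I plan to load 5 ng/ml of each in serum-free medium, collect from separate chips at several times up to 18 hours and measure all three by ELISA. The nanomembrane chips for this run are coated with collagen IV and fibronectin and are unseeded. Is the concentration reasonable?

Yes, keep 5 ng/ml. That concentration would be a concern with a living, serum-free EECM-BMEC-like monolayer, which can lose cells overnight at only 50 to 100 pg/ml of each cytokine in this mixture. Your chips are unseeded, so there is nothing to injure. Choose the input as you ordinarily would, to give samples that your ELISAs can quantify.

Prepare one batch of the mixture in low-binding tubes and save a starting aliquot. Check the chips for broken membranes and bubbles, load equal volumes and keep them humidified. Include early collections, since transfer across such a thin membrane can be fast. At each time, recover both compartments from replicate chips and record their volumes.

Dilute the samples into the assay range and read them against standards made in matching medium. Multiply concentration by volume and plot the fraction of each cytokine that has reached the channel. Compare total recovery with an aliquot incubated alongside the chips to estimate losses to the device. That will give you the delivery time course for the coated chip itself.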